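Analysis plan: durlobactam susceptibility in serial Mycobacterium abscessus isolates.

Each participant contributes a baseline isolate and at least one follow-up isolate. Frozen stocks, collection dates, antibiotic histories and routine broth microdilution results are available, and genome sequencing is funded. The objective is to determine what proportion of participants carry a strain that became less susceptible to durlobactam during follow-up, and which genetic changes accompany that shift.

Paired minimum inhibitory concentrations (MICs) arise from growing each isolate across a drug series, and the growth format shapes the answer. Loss of the penicillin-binding protein PonA1 can increase the durlobactam MIC more than sixteenfold on agar, but twofold or less in broth. A fourfold rule applied to routine results would miss such isolates regardless of replication. Agar dilution will therefore supply the primary outcome for every pair, whatever its broth result.

1. We will fill 48-well plates with Middlebrook 7H10 agar containing twofold durlobactam dilutions from 1 to at least 128 mg/L, alongside drug-free wells.
2. Baseline, follow-up and susceptible reference cultures will be adjusted to an OD600 of 0.05 and spotted in the same run at 15 µL per well.
3. Plates will be incubated for five days at 37 °C. We will validate the temperature and endpoint locally and fix rules for haze and isolated colonies beforehand.
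4. The MIC will be the lowest concentration preventing visible growth. Drug-free wells must grow, and the type strain should read about 8 mg/L.
5. We will calculate fold change as follow-up agar MIC divided by baseline agar MIC, giving a lower bound when the follow-up isolate grows at every concentration. An independently repeated value of at least four will define reduced susceptibility.
6. Shifted pairs will be sequenced to confirm relatedness and inspect *ponA1* for frameshifts or premature stops. An intact gene will not overturn the classification.
7. We will report participants with a confirmed shift in a related isolate as a proportion of those tested. Pairs with only an unchanged broth MIC will remain unresolved.

The threshold is a working definition, with no standing as a clinical breakpoint. Supporting evidence is limited to one strain background and 7H9 broth, so we will tabulate both formats to check agreement locally. Consequences for β-lactam combinations and patient outcomes are unknown.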